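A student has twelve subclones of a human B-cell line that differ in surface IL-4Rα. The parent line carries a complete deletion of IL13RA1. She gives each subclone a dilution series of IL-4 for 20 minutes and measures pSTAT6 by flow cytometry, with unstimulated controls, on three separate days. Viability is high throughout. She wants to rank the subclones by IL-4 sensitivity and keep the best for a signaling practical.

**Question 1. When does early pSTAT6 give a misleading order of B-cell responsiveness?**

It can do so when samples, typically from different human donors, express different amounts of truncated IL-13Rα1. That isoform, IL-13Rα1-LOR1a, permits phosphorylation while suppressing later responses. Such samples should be ranked on next-day CD23 induction over a parallel untreated culture, with pSTAT6 as a secondary measurement.

**Question 2. Could that mechanism affect these subclones?**

It could not, because both the truncated and full-length receptors come from IL13RA1, which the parent line lacks entirely. IL-4 acts here through IL-4Rα paired with the common gamma chain. There is no truncated IL-13Rα1 to make a poor responder look strong.

**Question 3. How should she rank them?**

She should use the pSTAT6 data she has. For each subclone, she subtracts the unstimulated median fluorescence, fits the dose-response curve and estimates the EC50. The lowest EC50 marks the most sensitive subclone, provided that its signal is clear and the order holds across days. An overnight CD23 assay is unnecessary for this choice.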